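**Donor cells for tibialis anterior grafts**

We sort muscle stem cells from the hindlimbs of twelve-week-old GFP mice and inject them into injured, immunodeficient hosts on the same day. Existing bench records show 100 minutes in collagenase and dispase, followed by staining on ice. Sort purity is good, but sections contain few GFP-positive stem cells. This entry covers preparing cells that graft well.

The 100 minutes in warm enzyme is the weak point. It activates p38 and JNK, compromising survival before cooling begins.

1. Add fresh inhibitors to the buffers, because blocking both kinases protects better than blocking either. Full strength is 10 µM SB202190 with 2.5 µM SP600125.
2. Dissect into HBSS, 0.2% BSA and antibiotics with one-tenth-strength inhibitors, so protection starts early.
3. Mince and digest at full strength for 20 minutes at 37 °C, since the stress develops here.
4. Let fragments settle and remove the liquid to ice-cold, full-strength buffer, sparing freed cells further digestion.
5. Digest the remainder in fresh solution for just 20 minutes to recover more cells, then pool, filter and pellet.
6. Maintain full strength through red cell lysis, staining, sorting and collection, because inhibition is reversible. Wash at one-tenth strength.
7. Confirm that phospho-HSP27 and phospho-c-JUN are lower after digestion than with DMSO alone, since this shows inhibition. Compare grafts too, as evidence for that benefit is limited.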